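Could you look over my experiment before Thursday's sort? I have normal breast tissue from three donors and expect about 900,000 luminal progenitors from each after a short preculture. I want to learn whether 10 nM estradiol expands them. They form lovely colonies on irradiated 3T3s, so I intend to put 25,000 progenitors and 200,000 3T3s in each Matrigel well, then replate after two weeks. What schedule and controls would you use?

Save the 3T3s for replating. Inside the gel they raise your vehicle baseline enough to hide most of an approximately twofold estradiol effect.

On Thursday, assay input colony frequency and seed 50,000 progenitors alone per 50 µL of growth factor-reduced Matrigel. At that density they should last the fortnight. Use phenol red-free gel and SF7 medium, with 100 µg/mL bovine pituitary extract during week one only. During week two, give ethanol, estradiol, estradiol plus 500 nM fulvestrant, or fulvestrant alone.

Replate all arms identically and compare colonies per epithelial cell plated. For absolute expansion, divide final frequency times cells recovered by input frequency times cells seeded.

Give spare established gels 48 hours in 5% charcoal-stripped serum, then 24 hours of hormone or ethanol, and measure PGR, GREB1, H19 and ESR1. Consider sampling treatment day seven too. I'd expect PGR induction, but wouldn't abandon cultures over flat PGR and TFF1 alone.

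This rests on sparse evidence, and other groups' experience varies. Check with your first donor that vehicle holds near input and fulvestrant cancels the gain.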